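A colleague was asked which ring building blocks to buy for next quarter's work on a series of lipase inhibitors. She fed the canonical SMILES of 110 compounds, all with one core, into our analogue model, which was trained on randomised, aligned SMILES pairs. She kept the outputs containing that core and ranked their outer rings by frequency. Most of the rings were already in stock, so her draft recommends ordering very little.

**Review**

Hold the recommendation, because the ranking may reflect how the inputs were written. Such models appear to keep early atoms and change later ones. Where a canonical string starts in an outer ring, that familiar ring tends to survive, while outputs with edited cores vanish in her filter.

Regenerate with the core written first, which could uncover several times as many relevant scaffolds. Shuffle atoms with RenumberAtoms, write with canonical=False, and use _smilesAtomOutputOrder to choose one string per compound that opens with the matched core and completes it soonest. For a smaller further gain, force the opening core tokens during decoding, provided the substitution sites stay open. Sample thousands of outputs each at temperature 1.2.

Support for this is limited, so first compare it with her run on a few compounds at equal budget. Core retention should rise, as should the fraction of known Bemis–Murcko scaffolds recovered, excluding each input's own. If both do, rerun the series and build the order from the new ranking.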